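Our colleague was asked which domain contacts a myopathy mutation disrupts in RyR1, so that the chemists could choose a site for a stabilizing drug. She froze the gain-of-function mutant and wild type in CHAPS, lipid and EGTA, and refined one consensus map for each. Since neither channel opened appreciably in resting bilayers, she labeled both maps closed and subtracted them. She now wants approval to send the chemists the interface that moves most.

The interface should wait until both pores have been examined. CHAPS with lipid can favor opening enough to make a sensitized mutant mostly open without any agonist, while wild type remains closed. If that happened here, her subtraction largely shows ordinary gating movement, and the chemists could pursue a contact the mutation never disturbed.

1. Assign each state from the inner helices and gate radius. This matters most, because an open pore can sit beneath a cytosolic region that looks only partly activated.

2. Confirm that both samples shared detergent, buffer, grid support and processing. Class fractions can be interpreted only against such a control, and closed wild type does not prove the conditions neutral.

3. Repeat the bilayer recordings with 2 mM ATP at 40 nM free calcium. Resting traces conceal sensitization. A much stronger mutant response makes an open majority plausible.

4. Classify the existing particles and look for a closed mutant minority. The micrographs required are N/(p × f), where N is the target particle count, p is usable particles per micrograph and f is that minority's fraction. A class holding a tenth of the particles needs ten times the images of a uniform sample. Add a margin, since the mutant may resolve less well.

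5. If no usable closed class emerges, try calcium-free calmodulin with both proteins. It may populate both states, although support for this is narrow, so run a pilot on the same grid type.

6. Subtract closed from closed and open from open. The most informative changes may lie in the small closed class.

7. Check that open fractions follow the same order as stimulated activity, without presenting them as open probabilities in muscle.

Only differences that persist within a matched state should go to the chemists as candidate effects of the mutation.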